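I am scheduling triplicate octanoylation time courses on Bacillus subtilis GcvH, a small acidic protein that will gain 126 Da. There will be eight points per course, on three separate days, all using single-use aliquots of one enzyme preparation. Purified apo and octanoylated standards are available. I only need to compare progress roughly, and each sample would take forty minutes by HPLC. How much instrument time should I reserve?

Enzyme decay from repeated thawing would be the usual worry across three days, but your single-use aliquots remove it.

Your booking depends more on an unspoken assumption, that a slight mass change needs an instrument to detect it. Proteins that are both small and acidic tend to bind SDS badly, and their gel positions cannot safely be calculated from mass. Yours fits that description, so you might spend sixteen hours on samples that a few gels could read.

There is a close precedent. His-tagged E. coli GcvH moves visibly faster on 12% SDS-PAGE after octanoylation, and its two forms are more distinct there than on a 12% native gel. As the cause is unknown, I can only suspect a shift in the Bacillus protein.

Before booking, run your standards separately and mixed on both gel types. If SDS-PAGE resolves them, quench the time courses in SDS loading buffer to 1×, let the standards show which band is product, and reserve HPLC for a few separately quenched checks. If only the native gel works, use that. Book all sixteen hours only if neither separates the pair.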